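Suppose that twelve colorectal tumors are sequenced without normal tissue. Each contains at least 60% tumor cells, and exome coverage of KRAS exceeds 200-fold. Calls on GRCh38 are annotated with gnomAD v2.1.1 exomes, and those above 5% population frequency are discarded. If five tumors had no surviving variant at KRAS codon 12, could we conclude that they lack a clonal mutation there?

Dilution by normal cells is the usual objection to a negative result, but at this purity and depth a clonal mutation would supply dozens of reads.

A subtler issue is that the filter treats anything unlisted as uncommon. An old release can omit very common alleles, which then survive and resemble cancer mutations. This is why a search for new recurrent mutations needs current exome, genome and local databases together.

Consider the direction of that error, though. A missing entry leaves an extra variant in the list, and cannot take one out. These exomes may well retain many polymorphisms, but the conclusion rests on finding nothing at one codon. Nor could the cutoff have discarded a codon 12 mutation, since none approaches 5% in any population. The five tumors can be reported as lacking a clonal mutation there, without reannotation.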